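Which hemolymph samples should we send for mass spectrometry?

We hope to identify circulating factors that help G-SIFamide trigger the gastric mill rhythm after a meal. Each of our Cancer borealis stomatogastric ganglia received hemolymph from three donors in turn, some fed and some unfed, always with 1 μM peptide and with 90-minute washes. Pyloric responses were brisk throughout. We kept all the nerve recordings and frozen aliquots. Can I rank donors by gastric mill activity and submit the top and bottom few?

**Best answer:** That ranking would largely reflect application order. One dose of G-SIFamide in hemolymph leaves the gastric mill circuit desensitized for hours while sparing pyloric responses, so your bottom samples may be perfectly active.

Keep only each ganglion's first application. Rescore it for inferior cardiac bursts lasting one second or more with pyloric pauses, rather than lateral/dorsal gastric alternation. Retest the second and third samples on randomly assigned fresh ganglia, one exposure apiece, with replicates and matched sample storage. Confirm a fed versus unfed difference between ganglia before paying to search for its chemical cause.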